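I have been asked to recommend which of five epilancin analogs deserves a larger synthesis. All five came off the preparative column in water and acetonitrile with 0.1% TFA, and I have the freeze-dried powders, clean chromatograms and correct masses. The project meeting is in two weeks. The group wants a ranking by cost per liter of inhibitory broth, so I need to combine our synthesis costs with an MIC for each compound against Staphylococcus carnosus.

Normally I would dissolve the powders in water, but that leaves trifluoroacetate paired with their basic residues. Even amounts too small to affect bacteria can inflate epilancin MICs, so I could reject our best candidate. First I will dissolve each in 2 mM HCl, freeze it and lyophilize overnight, for at least three identical rounds. Only then will I add water and measure concentration. Correcting the weights cannot replace this. The effect's size is uncertain for these analogs, so I will test untreated portions alongside, in replicate at equal molarity.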